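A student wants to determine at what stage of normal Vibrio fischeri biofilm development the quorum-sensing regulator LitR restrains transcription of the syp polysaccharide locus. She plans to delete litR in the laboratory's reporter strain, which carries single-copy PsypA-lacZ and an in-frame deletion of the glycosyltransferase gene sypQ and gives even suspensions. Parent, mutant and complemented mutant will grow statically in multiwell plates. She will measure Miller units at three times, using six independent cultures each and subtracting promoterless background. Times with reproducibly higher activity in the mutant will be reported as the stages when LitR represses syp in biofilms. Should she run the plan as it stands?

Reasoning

The controls cover the usual worries. A single-copy reporter avoids plasmid copy effects, the promoterless strain handles background, and complementation ties any difference to litR. The stability of beta-galactosidase will blur timing somewhat, but broad stages should remain distinguishable.

What gives me pause is why the suspensions are even. Deleting sypQ disrupts production of the Syp polysaccharide that holds the cells together. That makes Miller assays convenient, but it also means that these cultures don't build the biofilm whose stages she wants to name.

Would that matter if the polysaccharide is merely downstream of transcription? I think it could, because cells that stick together change their own surroundings. Within an aggregate or pellicle, they are densely packed, accumulate autoinducers locally and deplete oxygen. LitR production responds to autoinducers through the LuxO pathway, so the matrix can feed back on the very regulator she is testing. Dispersed cells may switch LitR on later or to a different degree. Static incubation creates some gradients, but it won't recreate that packing. All three strains share the deletion, so six replicates and clean complementation could give a reproducible time course that misplaces or misses repression in real biofilms.

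I can't predict the size or direction of the shift, but I'm confident that this strain alone cannot establish the biofilm stage. She should change the plan and run the parent, mutant and complemented mutant with the reporter in a background with intact sypQ, under conditions where the parent forms Syp-dependent biofilm. She should record the visible stage at each harvest, since the mutant may develop on a different schedule. She should also homogenize and lyse each whole well and normalize activity to total protein, because clumps make optical density unreliable.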